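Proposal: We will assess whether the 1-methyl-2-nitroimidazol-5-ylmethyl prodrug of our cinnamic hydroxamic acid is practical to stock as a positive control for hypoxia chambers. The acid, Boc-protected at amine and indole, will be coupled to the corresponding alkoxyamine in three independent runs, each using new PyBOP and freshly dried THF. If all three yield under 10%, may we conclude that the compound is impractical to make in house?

Review: Wet solvent or tired activator would be the first suspects in a failed coupling, but your fresh supplies address both.

My concern is that a verdict on the product rests on a single path to it. Repetition exposes occasional mistakes, whereas a fragile intermediate handicaps every repeat alike. Consistent failure can thus look decisive while saying little about a target reachable another way.

All three runs require O-(1-methyl-2-nitroimidazol-5-ylmethyl)hydroxylamine. Although related alkoxyamines couple well, this one is unstable, by an unknown mechanism. The assessment is tilted towards rejection, and the facility would forgo a control that it could make.

Please base the decision on alkylation of the protected hydroxamic acid, which avoids that reagent. Activate the acid for one hour with 1.5 equivalents of carbonyldiimidazole in THF, then add 2 equivalents of hydroxylamine hydrochloride for 18 hours. Deprotonate the product with sodium hydride in dry DMF at −5 °C for 20 minutes, add the chloromethyl nitroimidazole, and stir for 18 hours at room temperature, piloting 1.0–1.1 equivalents of each. Specify alkylator precautions and small, unheated batches, since sodium hydride in DMF can run away. The appropriate benchmarks are 70–85% for O-alkylation and 20–30% overall after deprotection and purification.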